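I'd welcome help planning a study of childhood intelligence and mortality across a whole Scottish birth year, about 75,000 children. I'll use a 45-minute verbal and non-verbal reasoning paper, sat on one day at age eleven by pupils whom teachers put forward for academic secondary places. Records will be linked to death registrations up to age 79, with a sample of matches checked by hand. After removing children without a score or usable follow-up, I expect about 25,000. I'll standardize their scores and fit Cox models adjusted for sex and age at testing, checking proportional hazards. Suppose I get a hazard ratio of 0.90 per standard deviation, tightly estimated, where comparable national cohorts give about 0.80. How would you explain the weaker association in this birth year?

Before looking for something special about this birth year, I would check whether a standard deviation means the same thing in both studies. The national cohorts standardize across nearly the whole ability range. You would standardize within about a third of the year, chosen by teachers largely for ability. Your standard deviation therefore spans fewer IQ points, and standardizing does not cancel that difference.

The effect is about the size you need. If teachers picked exactly the top third, the spread would be roughly 0.53 of the population's, or eight IQ points instead of fifteen. An unchanged risk per point would then give 0.80 raised to the power 0.53, or about 0.89. Teachers select imperfectly, so a spread of 0.65 to 0.75 is more realistic, giving roughly 0.85 to 0.87. That accounts for much of the gap. The remainder could arise if the mortality gradient is flatter at higher ability, or if lower-scoring nominees were put forward because of social advantages that also protect health.

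Children who missed the paper through illness might also have had lower scores and higher mortality. However, a few percent of absentees would have to be extraordinarily unusual to halve the log hazard ratio. That is a minor influence beside the deliberate exclusion of most of the year.

I would explain your 0.90 mainly as range restriction from teacher nomination, and would not take it as evidence that intelligence mattered less in this birth year. A tight interval does nothing to remove that bias. If the paper has norms from unselected children, express scores in population units and compare with the other cohorts over the same ability range. Otherwise, report the estimate as applying to nominated pupils, with a sensitivity analysis across plausible spreads. An estimate for the whole birth year needs scores from children who were not put forward.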